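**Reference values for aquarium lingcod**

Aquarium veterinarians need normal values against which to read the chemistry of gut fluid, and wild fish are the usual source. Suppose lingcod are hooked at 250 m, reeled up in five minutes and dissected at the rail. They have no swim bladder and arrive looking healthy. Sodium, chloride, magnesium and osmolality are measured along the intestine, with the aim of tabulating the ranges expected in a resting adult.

Such samples come from animals that have just been towed through the sea. Even a few minutes of this probably forces seawater into the intestine, swim bladder or not. Anterior sodium, chloride and osmolality rise while magnesium is diluted, so the profile imitates progressive salt absorption.

Build the reference table from recovered fish instead. Keep them in aerated seawater at habitat temperature, sampling at intervals from about nine days until values level off. Withhold food and handling for the final four days. Tabulate fish dissected at the rail separately, as a capture-affected comparison.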